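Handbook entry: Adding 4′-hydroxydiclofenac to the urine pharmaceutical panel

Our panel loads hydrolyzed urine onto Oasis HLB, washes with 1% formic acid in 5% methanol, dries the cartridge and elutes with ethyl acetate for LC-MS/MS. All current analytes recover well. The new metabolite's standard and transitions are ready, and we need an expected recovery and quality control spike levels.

1. Do not borrow the panel's recovery. Under these conditions, HLB can lose a phenolic acid almost completely while other compounds recover fully. Budget for about 10% until measured, although that estimate rests on limited evidence.
2. Test the whole panel on HLB and Bond Elut Plexa, because switching can rescue an acid but sacrifice a polar neutral. For each, prepare pooled urine blanks, three aliquots spiked before extraction and three spiked afterwards. Use a labeled analog if the pool contains the metabolite.
3. Calculate recovery as 100 × pre-extraction spike area / post-extraction spike area, which cancels ion suppression.
4. Analyze the load effluent, wash and a second elution with methanol. Analyte in the first two means poor retention, and in the last, incomplete elution.
5. Change sorbent or eluent if losses are large, since bigger spikes cannot help real samples.
6. Check low-level precision, then set spikes using recovery multiplied by matrix factor (post-extraction spike area / solvent standard area). Measure that factor in dilute and concentrated urines, because suppression varies.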